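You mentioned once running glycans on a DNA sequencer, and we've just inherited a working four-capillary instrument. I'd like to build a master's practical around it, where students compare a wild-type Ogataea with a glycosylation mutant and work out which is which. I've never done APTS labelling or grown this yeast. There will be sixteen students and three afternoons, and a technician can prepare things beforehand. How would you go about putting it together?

I'd give four teams of four coded samples of Ogataea polymorpha wild type and an alg3 mutant, whose smaller glycans are easy to recognise. An outer-chain mutant also works if easier to obtain.

Have the technician rehearse everything and freeze labelled backups. Grow both strains overnight in YPD at 37 °C, wash well, autoclave in 20 mM citrate at pH 7 and ethanol-precipitate mannoproteins from the supernatant.

On afternoon one, teams denature both unknowns and an RNase B control, then digest overnight with PNGase F.

On afternoon two, they desalt on graphitised carbon and dry small aliquots. Add 2 µL of a 1:1 mixture of 20 mM APTS in 1.2 M citric acid and 1 M picoline borane in DMSO, which avoids cyanoborohydride. Label a dextran ladder too, and incubate overnight at 37 °C in darkness. The technician then removes free dye on Sephadex G-10.

On afternoon three, each team's four samples fill one run of roughly 40 minutes. Start with standard fragment analysis settings, reading APTS in the blue channel with a LIZ standard for alignment. Have students predict both profiles before unblinding, and supply α-1,2-mannosidase digest traces as supporting evidence.

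Establish dilutions during the rehearsal, starting around 1:10 to 1:100, because overloading is easy, and replace any inherited polymer and buffer.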